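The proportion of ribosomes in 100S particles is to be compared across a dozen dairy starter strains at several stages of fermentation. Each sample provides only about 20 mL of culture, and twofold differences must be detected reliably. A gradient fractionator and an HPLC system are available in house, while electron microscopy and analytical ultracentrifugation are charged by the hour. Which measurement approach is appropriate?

Use sucrose gradients with your fractionator. They need little material, separate 70S from 100S, and should resolve twofold changes with replication. A 20 mL culture will usually suffice, though check your earliest stage first.

1. Harvest cold, freeze, and lyse identically in buffer containing 10 to 15 mM magnesium. For milk cultures, work out casein removal first, and wash away any citrate or EDTA before lysis.
2. Load a constant 2 to 5 A260 units on 10 to 40% gradients. Start with three hours at 35,000 rpm and 4 °C in an SW41.
3. Subtract a blank gradient, and express 100S area as a fraction of total ribosomal area.
4. Run three independent cultures per condition, randomised across spins, with a frozen reference lysate in each. Pilot the reproducibility first, aiming for a coefficient of variation below about 15 to 20%.
5. Check representative samples with mild RNase treatment, since translating disomes overlap with 100S.

Twelve strains at four stages in triplicate means 144 samples, or about 29 spins. If that is prohibitive, try HPLC size exclusion on a column with 1,000 to 2,000 Å pores. It offers automated runs and smaller loads, but separates dimers less well, so validate it against gradients first. Reserve paid time for one negative stain session to confirm the peak, and analytical ultracentrifugation for ambiguous cases.

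On grids, Lactococcus 70S fractions can also show dimers, probably because ribosomes carrying the long hibernation factor HPF pair up after fractionation. That alone would not invalidate your gradients, but use an hpf deletion strain if you need a dimer-free control.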